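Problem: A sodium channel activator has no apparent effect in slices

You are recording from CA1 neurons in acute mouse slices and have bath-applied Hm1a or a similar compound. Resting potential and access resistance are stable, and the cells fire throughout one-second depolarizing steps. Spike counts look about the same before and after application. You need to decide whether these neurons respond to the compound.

Unchanged counts do not exclude a response. Somatic steps probably bypass dendritic amplification of synaptic input. Retest with a fixed synaptic stimulus that initially fires the cell half the time, where a few millivolts decide the outcome.

1. Prepare angled parasagittal slices. Record in whole-cell current clamp near −60 mV, with at most 50 pA of holding current and no synaptic blockers.
2. Stimulate the Schaffer collaterals, which excite pyramidal cells directly and oriens interneurons through them. Use the alveus to bypass that relay.
3. Tune the intensity for each cell until ten shocks at 1 Hz yield four to six spikes.
4. Add the drug (50 nM for Hm1a) and repeat at the identical intensity. The probability change is your main result. Expect an increase in interneurons and wild-type pyramidal cells alike, despite intact inhibition.
5. Retune to 50% firing and divide the new intensity by the old. A ratio under one indicates increased excitability.
6. At matched probability, read threshold where dV/dt reaches 10 mV/ms. Expect it to become about 3 mV more negative in alveus-driven interneurons.
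7. Confirm threshold with 10 ms somatic pulses at rheobase, remembering that these can miss genotype differences.

Monitor the fiber volley and field EPSP slope throughout, since upstream neurons may respond. Drift is poorly characterized, so measure it in time-matched vehicle recordings.

Ten trials are adequate only for groups. For probabilities p1 and p2, with n independent trials each, the change has standard error sqrt[(p1(1−p1) + p2(1−p2))/n], about 0.22 for ten trials and 0.10 for fifty. To classify one cell, a reasonable but unvalidated rule is to collect fifty and require a change beyond both two standard errors and the vehicle range.

A response does not measure NaV1.1 abundance, and Hm1a may also affect NaV1.2 or NaV1.3. These expectations come from Hm1a in juvenile CA1 and are untested at high stimulation frequencies. Keep long steps for fast-spiking cells whose sustained firing collapses.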